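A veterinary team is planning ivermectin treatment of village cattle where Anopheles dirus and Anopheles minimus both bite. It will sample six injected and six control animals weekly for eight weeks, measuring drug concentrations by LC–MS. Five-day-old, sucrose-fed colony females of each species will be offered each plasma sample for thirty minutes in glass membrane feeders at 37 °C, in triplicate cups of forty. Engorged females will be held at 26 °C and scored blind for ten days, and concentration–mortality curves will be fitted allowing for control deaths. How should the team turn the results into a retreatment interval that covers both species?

The interval depends on how long cattle remain lethal to the less susceptible species. That is probably An. dirus, although the assay must establish it, and a pooled curve would risk leaving that species uncovered for part of every cycle. Each species needs its own threshold concentration, matched to the decline of drug in the animals.

Weekly sampling could make the decisive threshold hard to locate. After a standard injection, ivermectin usually peaks within the first several days, and a tolerant species might be killed in useful numbers only near that peak. Most of the eight weeks would then supply points at the bottom of its curve, with few or none defining the rise.

Plasma also differs from the meal taken from a cow. Ivermectin is carried mainly outside the red cells, so plasma delivers more per volume than whole blood, while meal size, digestion and drug levels in skin may differ too. The net bias is uncertain, but on a slowly falling concentration curve even a modest shift could move the interval by days. Other concerns carry less weight. Scoring only engorged females prevents refusal from being counted as survival, control plasma accounts for deaths from diet and handling, and ten days allows for delayed killing.

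The team should add bleeds on about days two, four and ten, and feed both species directly on treated and control cattle at two sampling dates, such as days seven and fourteen, to check and if necessary adjust the plasma curves. With a target fixed beforehand, for example 50% control-corrected mortality, it should estimate when each species falls below that target, treating animals as the replicates. The retreatment interval is the lower confidence bound of the earlier time. If that is shorter than permitted dosing allows, this formulation cannot continuously cover both species.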